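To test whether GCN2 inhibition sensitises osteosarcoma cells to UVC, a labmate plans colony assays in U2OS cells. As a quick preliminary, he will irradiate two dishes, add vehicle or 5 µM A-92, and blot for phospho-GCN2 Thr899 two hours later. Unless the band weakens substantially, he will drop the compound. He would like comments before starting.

A verdict of "inactive" could discard a working inhibitor. In irradiated U2OS cells, this dose prevents the GCN2-dependent phospho-eIF2α rise yet leaves Thr899 mostly phosphorylated. Could slight leftover activity maintain the band? My guess is that it could, though slow phosphate removal would fit too. Since labs disagree on the pattern, he should measure both sites against their totals across several doses, with and without UVC. If Thr899 alone persists, he should keep the compound and try the lowest dose that stops the rise without elevating phospho-eIF2α by itself.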